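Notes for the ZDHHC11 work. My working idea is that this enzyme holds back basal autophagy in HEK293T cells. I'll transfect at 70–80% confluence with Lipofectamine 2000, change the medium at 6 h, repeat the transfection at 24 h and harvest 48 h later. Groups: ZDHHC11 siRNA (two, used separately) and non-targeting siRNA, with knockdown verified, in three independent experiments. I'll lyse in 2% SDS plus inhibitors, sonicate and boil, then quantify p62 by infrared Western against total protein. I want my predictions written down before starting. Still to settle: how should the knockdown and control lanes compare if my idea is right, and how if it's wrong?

Let's start with the logic: autophagy consumes p62, so releasing a brake should drain it. What else differs between our lanes? Lipid exposure and handling are matched, two separate siRNAs guard against off-target effects, and hot SDS recovers aggregated p62, so a solubility shift won't pass for degradation.

Crowding cancels less neatly. After 72 hours these cultures will be very dense, and nutrient depletion could raise autophagy in every well. That would more likely shrink a difference than reverse it, unless knockdown markedly changes growth. We can feed all wells equally and compare protein yields.

Could knockdown simply reduce p62 synthesis? To mimic a 30% protein drop, synthesis would need to fall by roughly as much with both siRNAs. That is possible, but nothing here makes it the likelier explanation, and adding SQSTM1 to a knockdown qPCR checks it cheaply.

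So we write down that, if the idea is right, both knockdown lanes will show less p62 per total protein than the non-targeting lane, probably modestly less. If it is wrong, p62 should be unchanged, or higher if ZDHHC11 actually supports autophagy. Disagreement between equally effective siRNAs suggests an off-target effect. If p62 falls, stable mRNA and greater LC3-II accumulation with bafilomycin would confirm increased flux.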